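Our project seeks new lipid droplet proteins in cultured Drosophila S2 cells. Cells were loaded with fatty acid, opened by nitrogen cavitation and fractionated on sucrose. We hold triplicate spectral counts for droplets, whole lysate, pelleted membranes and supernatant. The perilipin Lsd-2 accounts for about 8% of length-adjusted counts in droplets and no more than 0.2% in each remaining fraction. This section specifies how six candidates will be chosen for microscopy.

Most analysts would begin by filtering on enrichment, with the perilipin as a yardstick. That misleads when a crude isolate leaves a real coat protein equally represented in the controls, in which case abundance should lead. Lsd-2, however, is concentrated about fortyfold or more over each control, so we will filter in the customary way.

Eligibility will require two peptides and presence in every droplet run. Counts will be divided by protein length, converted to proportions within each run and averaged. Droplet proportions will then be divided by those of each control, with nondetections listed separately.

Candidates must reach a quarter of Lsd-2's lowest ratio in all three comparisons. A protein missing from a control will satisfy that comparison only if its droplet counts are consistently substantial. The quarter is an adjustable allowance, which we will raise if known cytosolic or mitochondrial proteins get through.

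The six most enriched, well-measured new proteins will be tagged in S2 cells. Each assignment will depend on colocalization with stained neutral lipid.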